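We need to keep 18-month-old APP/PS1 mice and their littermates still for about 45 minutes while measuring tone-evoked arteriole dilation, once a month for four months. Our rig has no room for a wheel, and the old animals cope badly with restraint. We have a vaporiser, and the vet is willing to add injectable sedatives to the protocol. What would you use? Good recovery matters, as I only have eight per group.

I'd use about 1% isoflurane alone: recovery is quick, and dilation is delayed but preserved. Above roughly 1.5%, already widened vessels may respond less. Avoid chlorprothixene, even as premedication, because it can nearly abolish dilation while wide-field calcium responses look normal, hiding any genotype difference.

These effects vary between labs, so check in spare aged mice that control dilation clearly exceeds fluctuations in silent trials. Agree these starting doses with your vet:

- Induce briefly with 2 to 3% isoflurane, then reduce to about 1% in oxygen-enriched air.
- Wait 15 to 20 minutes for diameter to stabilise, and allow for later peaks when spacing trials.
- Maintain 37°C, lubricate the eyes, and monitor breathing and oxygen saturation.
- Afterwards, give 0.5 ml warm saline, and provide warmth and wet food.

If 1% isn't enough, pilot dexmedetomidine at 0.05 mg/kg subcutaneously with 0.5% isoflurane, watching for bradycardia. If sedation fades, infuse 0.05 to 0.1 mg/kg/hour. Reverse with atipamezole at 0.5 mg/kg. If they still move, medetomidine, midazolam and fentanyl (0.5, 5 and 0.05 mg/kg) give deeper, reversible anaesthesia with more respiratory depression. I'd avoid ketamine/xylazine because recovery is less reliable at this age.

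Keep doses and timing identical across groups and sessions and record baseline diameter, as these drugs alter vascular tone. Watch for seizures, to which APP/PS1 mice are prone.

Before committing, check their hearing, ideally with auditory brainstem responses. On a C57BL/6 background, hearing loss is often substantial by 18 months and could masquerade as impaired coupling. Tones around 8 to 12 kHz are your best bet.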